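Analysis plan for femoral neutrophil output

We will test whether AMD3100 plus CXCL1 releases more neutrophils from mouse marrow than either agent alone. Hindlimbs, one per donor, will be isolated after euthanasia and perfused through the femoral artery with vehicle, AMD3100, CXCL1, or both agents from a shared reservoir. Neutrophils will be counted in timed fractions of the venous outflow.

Simultaneous delivery will proceed, because the preparation is isolated tissue. In living mice, coinjecting AMD3100 (5 mg/kg) and intravenous CXCL1 (40 µg/kg) can kill rapidly, whereas giving AMD3100 20 minutes earlier has been tolerated, with roughly additive, 10- to 14-fold blood increases. That hazard is thinly documented and labs' findings differ, so any live follow-up should first pilot the staggered schedule.

For each limb, we will multiply neutrophil concentration by fraction volume and sum across fractions. We will compare combination totals with each single agent, reporting differences with confidence intervals.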